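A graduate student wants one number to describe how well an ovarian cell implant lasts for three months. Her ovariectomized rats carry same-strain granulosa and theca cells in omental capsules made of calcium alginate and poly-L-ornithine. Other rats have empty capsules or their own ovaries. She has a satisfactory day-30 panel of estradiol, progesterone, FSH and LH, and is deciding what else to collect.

Start with what contributes to a serum reading. Mean estradiol in treated rats, T, is background plus the graft's contribution. Empty-capsule rats supply the background, C, so the graft accounts for T − C. The fraction retained from day 30 to day 90 is therefore

R = (T90 − C90)/(T30 − C30).

Extrapolating from the first month simply assumes that R equals one. Nor can other checks supply the numerator. Estradiol may start sinking around day 40-60 while progesterone stays flat, gonadotropins remain suppressed and explants look viable, intact and barely fibrotic. She must therefore assay estradiol itself through day 90, and do so weekly to distinguish a trend from fluctuation.

The pattern then guides the diagnosis. Luteinization would be expected to raise progesterone, so R well below one with unchanged progesterone points first toward the gel, perhaps through calcification. She can test that with otherwise identical strontium-gelled capsules, their own empty controls, and von Kossa staining. Mineral and decline confined to calcium implicate the gel.

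The mechanism is unproven and findings vary between laboratories, so R has to come from her own animals.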